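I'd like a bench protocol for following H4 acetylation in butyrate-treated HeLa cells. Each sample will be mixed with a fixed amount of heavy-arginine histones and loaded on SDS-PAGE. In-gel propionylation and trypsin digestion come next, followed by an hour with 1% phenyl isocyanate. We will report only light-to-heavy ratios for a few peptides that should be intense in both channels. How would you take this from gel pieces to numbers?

Your labeling conditions can stay. An hour with 1% phenyl isocyanate (PIC) labels gel-derived, propionylated histone peptides only partly, and when the strength of the labeled peaks matters, the default is 5% for 90 minutes. However, your heavy standard joins the sample before the gel. Light and heavy copies of each peptide react in one tube and are labeled to the same fraction, f. The ratio is (f × light)/(f × heavy), so f cancels even if it differs among tubes. Your intense peaks can spare the lost signal.

1. Combine sample and standard, run the gel, and propionylate and digest the H4 band as you intended.
2. Recover the peptides with 50% acetonitrile followed by 100%. Use no formic acid, since protonated amines will not take the label.
3. Reduce the pooled extracts to less than 3 µl. Add water to 9 µl, then 1 µl of 1 M triethylammonium bicarbonate to give pH 8.5.
4. Move to a fume hood, as PIC is toxic when inhaled, and make a fresh 1% solution from 1 µl of PIC and 99 µl of acetonitrile.
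5. Pipette 3 µl into each sample and keep it at 37 °C for 60 minutes.
6. Add 8 µl of 1% trifluoroacetic acid and desalt.
7. Separate over 50 minutes with 10–45% solvent B, made of 80% acetonitrile and 0.1% formic acid.
8. Search both isotope channels, allowing N-terminal PIC (+119.0371 Da) as a variable modification.
9. Divide each PIC-labeled light peak area by the area of its PIC-labeled heavy partner, so that you always compare the same chemical form.

Peaks lacking PIC are to be expected and are no reason to repeat a sample. Keep the 1% recipe and compare the ratios between treated and control cells.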